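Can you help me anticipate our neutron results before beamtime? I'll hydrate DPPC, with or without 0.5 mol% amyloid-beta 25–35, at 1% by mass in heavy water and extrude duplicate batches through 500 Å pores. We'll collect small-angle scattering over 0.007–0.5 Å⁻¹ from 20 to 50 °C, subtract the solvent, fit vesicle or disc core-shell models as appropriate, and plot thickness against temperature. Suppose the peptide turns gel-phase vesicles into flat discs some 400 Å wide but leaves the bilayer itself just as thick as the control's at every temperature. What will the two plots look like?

I picture a DPPC molecule during the temperature scan. At 20 °C its chains are extended and tightly packed. It passes through the ripple phase in the mid-thirties, then melts near 41 °C, spreading sideways as the bilayer thins. With peptide present it sits in a disc while cold, but by your premise the bilayer around it is just as thick as in a vesicle.

Could switching fitting models create a false difference? The overall shape mainly affects scattering below roughly 0.03 Å⁻¹. Thickness comes from the falloff and minimum at around 0.05 to 0.2 Å⁻¹, where both objects look locally like flat sheets, since a 400 Å disc is eight or nine times wider than it is thick. Your range covers that region well. With the same contrasts, headgroup treatment and thickness definition, both models should return nearly the same value. A lipid at the rim does experience different packing, but only about a fifth of the area lies within 20 Å of the edge, so I would expect a bias of roughly an ångström, small beside the melting step.

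I also wonder whether the lipid has settled when it is measured. Chain melting is fast, whereas discs merging and closing into vesicles can lag. A mixture near the transition could worsen the fits and disturb the fitted diameters, but both populations have the same local thickness, so that parameter should hold up.

I expect the two thickness plots to lie essentially on top of each other. Both should stay at roughly 45 to 48 Å in the gel phase, drop by about 5 to 8 Å near 41 °C, and reach roughly 38 to 41 Å at 50 °C, with absolute values depending on how you define the headgroups. The peptide's effect will appear in the low-angle curves, where the cold samples lose the vesicle oscillation and require the disc model.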